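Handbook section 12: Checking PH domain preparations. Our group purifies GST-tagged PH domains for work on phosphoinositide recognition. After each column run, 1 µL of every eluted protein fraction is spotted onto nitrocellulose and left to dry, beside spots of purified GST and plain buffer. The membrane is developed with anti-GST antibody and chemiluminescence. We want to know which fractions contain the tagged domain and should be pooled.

1. Block for one hour in 5% milk in PBS with 0.1% Tween 20, so that antibody does not stick to bare membrane. Blocking first can suppress binding when the spots are lipids, perhaps by hiding their small head groups. These spots are protein, so the usual order stands.
2. Add anti-GST and then HRP secondary for one hour each, washing after both to remove unbound antibody.
3. Image without saturation, so that the spots can be compared. Pool the strong fractions if the GST spot is positive and the buffer spot is blank.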